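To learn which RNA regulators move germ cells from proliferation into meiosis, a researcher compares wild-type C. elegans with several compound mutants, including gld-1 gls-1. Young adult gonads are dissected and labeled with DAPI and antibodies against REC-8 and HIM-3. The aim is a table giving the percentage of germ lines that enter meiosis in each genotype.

Add an antibody specific for phosphorylated SUN-1 (pSUN-1) before filling in the table.

Question 1. Why is the original panel insufficient?

Answer. Germ cells of gld-1 gls-1 animals begin meiosis with no detectable HIM-3. Losing RNA regulators can thus silence a marker without stopping the transition, and requiring that marker would suggest a complete block.

Question 2. How should each gonad be classified?

Answer. Scan from the distal tip. A positive gonad has a boundary where nucleoplasmic REC-8 declines sharply and crescents appear, followed by nuclei with envelope pSUN-1. Lone stained nuclei could be mitotic, and later meiotic stages are unnecessary. A negative gonad keeps nucleoplasmic REC-8 throughout and lacks meiotic morphology and markers. When only the meiotic marker is missing, test an independent one.

Question 3. Can controls or related mutants establish that HIM-3 is trustworthy?

Answer. They cannot. Wild type verifies the antibody and GLH-2 verifies penetration, but neither verifies HIM-3 expression in the mutant. The failure is known from a single allele combination, and relatives may differ, so check both markers in each uncharacterized genotype and report which you used.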